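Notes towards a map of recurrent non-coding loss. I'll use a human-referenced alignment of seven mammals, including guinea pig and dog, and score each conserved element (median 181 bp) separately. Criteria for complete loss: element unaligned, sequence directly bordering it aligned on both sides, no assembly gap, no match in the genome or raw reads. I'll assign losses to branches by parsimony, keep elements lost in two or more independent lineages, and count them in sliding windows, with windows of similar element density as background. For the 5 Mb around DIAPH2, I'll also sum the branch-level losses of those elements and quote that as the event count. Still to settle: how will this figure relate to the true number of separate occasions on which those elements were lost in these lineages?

The obvious reading is that each branch-level loss of each element is one event, so the sum approximates the number of separate occasions on which these elements were lost.

That would fail if single large deletions had removed several neighbours at once. One deletion spanning ten elements in dog and another in guinea pig would then be scored as twenty events and could look like a hotspot. However, the criteria require the sequence directly bordering each element to align on both sides. A deletion spanning several elements also removes the DNA between them, leaving the inner elements with neither flank and the outer ones with only one, so none would be scored. Any two neighbours that both pass have surviving sequence between them, which means separate lesions. Only elements that practically abut could be an exception, and with elements of about 181 bp spread over 5 Mb, such pairs should contribute little.

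The remaining biases mostly push the figure down. Losses through large deletions, or beside assembly gaps, go uncounted. Parsimony also merges independent losses in sister lineages into one loss on their shared branch.

The obvious reading therefore holds. The DIAPH2 sum can be quoted as a count of separate, local loss events, and it is a conservative one: the true number for these elements in these lineages should be about the same or somewhat higher.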